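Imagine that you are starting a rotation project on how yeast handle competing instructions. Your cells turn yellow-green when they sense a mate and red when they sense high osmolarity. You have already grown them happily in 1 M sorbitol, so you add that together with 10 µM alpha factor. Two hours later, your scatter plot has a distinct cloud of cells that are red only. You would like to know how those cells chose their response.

Before you ask how they chose, ask whether they are alive. You showed that they tolerate sorbitol, but that tells you little about sorbitol with pheromone. Expect that pairing to kill something like a third of them in two hours. A dead cell stops making your mating reporter and can fluoresce red on its own, which puts it right in that cloud. Survivors can run both pathways.

So what do you do? Switch to 0.75 M KCl with the same pheromone dose. It is actually the stronger osmotic shock, yet you should lose only around one cell in twenty. We don't know why, and the figures rest on one strain background, so check your own.

Set up four tubes, with no treatment, each stimulus alone, and both together. Stain samples with 0.01% methylene blue at the start, at two hours and at your endpoint. Count several hundred cells and take blue over total. Run reporter-free cells alongside to expose false red signal. Then exclude dead cells without using your reporter colors, say how many you excluded, and redraw the plot.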